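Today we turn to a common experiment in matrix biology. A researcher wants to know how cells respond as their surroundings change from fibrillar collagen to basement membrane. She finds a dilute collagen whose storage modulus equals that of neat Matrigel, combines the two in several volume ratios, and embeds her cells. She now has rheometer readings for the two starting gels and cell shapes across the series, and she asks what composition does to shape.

Data like these arise from replacing part of one solution with another, so every blend contains less of each network than its pure gel does. Stiffness falls faster than concentration. Suppose it goes as concentration squared. In an equal mixture, each network supplies a quarter of its original modulus, and together they reach only half. Matrigel may also interrupt the connections between fibrils, and filling the pores does not repay these losses.

So picture a plateau, a dip and a recovery. Stiffness holds at about a quarter Matrigel, drops below both pure gels at half to three quarters, and returns with neat Matrigel. Our simple arithmetic misses that plateau, and the pattern itself has limited support, so it may shift with your materials.

What should she do? She should measure every blend in triplicate with one Matrigel lot and inspect the fibrils by confocal reflection. Wherever the gel softens, she cannot credit cell shape to ligands alone. She can then fix the final collagen concentration using a stronger stock, and measure again.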